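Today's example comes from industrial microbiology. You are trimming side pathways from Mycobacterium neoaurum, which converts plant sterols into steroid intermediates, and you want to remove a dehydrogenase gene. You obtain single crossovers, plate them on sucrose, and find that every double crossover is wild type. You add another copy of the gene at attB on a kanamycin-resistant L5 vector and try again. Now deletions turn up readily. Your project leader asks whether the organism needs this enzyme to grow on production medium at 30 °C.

Think about what a mutant had to do for you to find it. It had to arise by recombination, hold its own among wild-type siblings, and survive sucrose. An extra copy could help with any of those without being needed for ordinary growth. Fisher's exact test cannot settle this, because it tells you only that recovery differed. A gene that behaves this way can have a nearly healthy null, although we don't know how often that happens.

So take the extra copy away again, in five steps.

First, confirm that your strain has lost the native gene and that its only intact copy sits at attB.

Second, and this is the heart of the experiment, transform it with an empty L5 vector marked with hygromycin resistance, which can replace the resident vector. Give a parallel batch of cells an equal amount of that hygromycin vector carrying the gene. This is your positive control.

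Third, plate on production medium at 30 °C with hygromycin alone. Kanamycin would force the cells to keep the copy you want gone. Wait long enough for slow growers.

Fourth, find the colonies that have become kanamycin sensitive, since doubly resistant ones probably still have the gene. Use PCR and a Southern blot to show that no intact copy survives anywhere.

Fifth, divide verified swaps by micrograms of DNA for each vector.

If the yields are similar, the gene is dispensable on that medium, and you are holding the mutant you wanted. Passage it without antibiotic, screen for vector loss, measure growth, and complement any defect. If only the control swaps in, essentiality is well supported, and regulated depletion can back it up. If nulls are very rare, sequence them for suppressors. If neither vector swaps in, you have learned nothing about viability, and a copy that won't exchange calls for depletion.

Meanwhile, give your project leader the counts and say that a growth requirement is possible but unproven.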